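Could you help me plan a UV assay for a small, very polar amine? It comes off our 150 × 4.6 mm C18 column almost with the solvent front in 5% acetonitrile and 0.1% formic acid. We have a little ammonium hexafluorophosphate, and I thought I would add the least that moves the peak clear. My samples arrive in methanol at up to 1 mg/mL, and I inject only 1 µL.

The salt should help, because its chaotropic anion increases retention of protonated bases. However, choosing the lowest level that retains your amine can leave you with an unreliable assay. Around 5 mM, even your injection, which is under 0.1% of the void volume, may produce misshapen peaks that differ between runs. The first two steps below matter most.

1. Make the aqueous component 20 mM in ammonium hexafluorophosphate. Keep 0.1% formic acid throughout, and begin with 5% acetonitrile at 25 °C.
2. Ask for the samples to be dissolved in that eluent, and make standards the same way. At 20 mM, 1 µL of methanol may well be tolerated. If you are forced to combine methanol with low salt, try 0.5 µL.
3. Calculate k = (tR − t0)/t0 from the retention and dead times. Adjust it through acetonitrile or temperature first. Raising either lowers k, and log k falls about linearly with organic fraction. Should you vary salt concentration C, fit k = a + b ln C within 5–40 mM, remembering that this predicts retention only.
4. Inject your most concentrated sample about six times, exactly as you will in routine work. Overlay the traces and inspect width, tailing and shoulders, since matching areas can conceal changing shapes.
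5. If they disagree, inject equal amounts in methanol and in eluent. Then deliver a fixed mass in different volumes. Distortion that follows solvent or volume implicates the injection plug, whereas distortion that persists suggests overload.
6. Check the UV spectrum of any additional peak before labeling it an impurity.

These starting values rest on limited experience with nicotine. Neither the cause nor the exact salt threshold is known, so let your overlays decide. If you later need mass spectrometry, consider HILIC with ammonium formate instead.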